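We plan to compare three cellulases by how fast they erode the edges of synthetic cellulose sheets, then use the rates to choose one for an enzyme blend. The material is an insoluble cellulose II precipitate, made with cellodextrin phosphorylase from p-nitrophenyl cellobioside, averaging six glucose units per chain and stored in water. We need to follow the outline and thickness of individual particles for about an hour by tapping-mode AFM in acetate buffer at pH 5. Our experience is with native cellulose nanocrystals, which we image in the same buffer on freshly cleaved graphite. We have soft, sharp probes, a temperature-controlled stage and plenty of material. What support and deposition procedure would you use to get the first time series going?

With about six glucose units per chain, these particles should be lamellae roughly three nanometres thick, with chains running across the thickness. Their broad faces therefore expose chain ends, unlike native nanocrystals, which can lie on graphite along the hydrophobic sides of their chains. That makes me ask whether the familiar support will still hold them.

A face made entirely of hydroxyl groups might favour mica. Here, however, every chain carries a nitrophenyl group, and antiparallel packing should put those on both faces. That suggests some affinity for graphite, but I need the support to preserve a crisp edge as well as hold it. An assembly of six-unit chains may be much easier to disturb than a native nanocrystal, and a hydrophobic surface could loosen it or preferentially collect poorly ordered material. Either would undermine an erosion rate.

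I can identify that risk without being able to deduce the outcome. What decides it is a limited amount of experimental evidence on these labelled oligomers: mica generally gives firm sheets with measurable outlines, whereas graphite gives softer, circular objects of much the same height that the tip follows poorly. The cause remains open.

I would therefore start on freshly cleaved bare mica. A workable recipe is 60 µL of aqueous suspension at 4 mg/mL on about 1 cm², dried for 16 hours at room temperature, rinsed with water and rehydrated in 220 µL of 50 mM acetate at pH 5 within a hydrophobic border. I don't know whether drying is essential. I would select isolated sheets about 4 nm thick and record an enzyme-free baseline at low force, checking that trace and retrace agree. I am reasonably confident of obtaining usable edges this way.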